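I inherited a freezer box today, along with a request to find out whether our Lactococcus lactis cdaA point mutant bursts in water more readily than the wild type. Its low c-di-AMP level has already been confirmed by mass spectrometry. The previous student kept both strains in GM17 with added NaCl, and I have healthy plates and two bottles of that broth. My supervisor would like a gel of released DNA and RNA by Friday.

Those bottles will do for starters. If I harvest from them, though, I could make a fragile mutant look sound. Both GM17 and salt can leave cells protected even after washing, probably by changing their turgor, and heart infusion can hide the defect too.

So my final cultures need unsalted glucose-yeast extract broth: 13.3 g of each ingredient plus 10 mL of 0.1 M K2HPO4 per liter. I will inoculate both strains at 1:100 and leave them static at 30°C until the OD600 is about 0.5. Salt goes only into separate mutant rescue tubes, at 0.05, 0.1, 0.15 and 0.2 M.

I will pellet 1.5 mL, wash in pH 6.5 buffer (0.1 M potassium phosphate, 10 mM MgSO4), and repeat with a tenfold dilution. Then I will resuspend in 100 µL of water, spin within a minute and load 20 µL.

I expect brighter mutant bands that fade with salted growth. That expectation rests on very few strains, so blank lanes would send me to check the washes and try another broth.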